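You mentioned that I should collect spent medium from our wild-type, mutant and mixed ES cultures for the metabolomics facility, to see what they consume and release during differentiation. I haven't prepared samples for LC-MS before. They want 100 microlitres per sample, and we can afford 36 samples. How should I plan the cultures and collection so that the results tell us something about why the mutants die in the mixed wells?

I'd sample all three cultures at two times, just before the mutants start dying and early in their elimination. Later samples mostly show leakage from dead cells. Use your time course to choose, for example days two and three, and collect exactly 24 hours after a full medium change.

I'd divide the samples like this:

- Use 24 for wild type, mutant and mixed cultures, at both times, in four independent experiments.
- Use eight for matching cell-free wells, coated and incubated identically, to control for evaporation and breakdown.
- Use four for fresh medium, or for pooled quality controls if the facility charges for those.

Keep your usual competition density and medium volume, with one batch of medium throughout. Count sister wells at the start and end of each interval, recording genotype fractions and death.

Ask the facility first about tubes and extraction, and request a targeted polar panel covering amino acids (including proline), glucose, lactate, pyruvate and nucleosides, ideally with absolute concentrations. Then collect as follows:

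- Take about 500 µl into a chilled tube without touching the cells.
- Spin at 300 g for five minutes at 4°C, transfer the supernatant and spin again at top speed.
- Freeze 100 µl and two backups on dry ice, then store at minus 80°C.
- Submit everything together and ask for a randomised run order.

Subtract the cell-free values and divide by average cell number and time. Use those monoculture rates to predict the mixed wells from their actual composition. Look both for departures from that prediction and for anything reaching unusually low or high concentrations. Wild-type consumption could starve the mutants, but depletion can also protect them. If yours have mitochondrial defects, proline uptake may kill them by repressing a protective stress response, so low proline could weaken competition. Results vary between labs, so check by comparing elimination with and without proline.

Medium can't tell you which cells used a metabolite, so freeze the remainder for testing on mutants alone, with and without candidate nutrients restored to fresh-medium levels. If it does no harm either way, consider contact or very local exchange, and try a transwell comparison.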